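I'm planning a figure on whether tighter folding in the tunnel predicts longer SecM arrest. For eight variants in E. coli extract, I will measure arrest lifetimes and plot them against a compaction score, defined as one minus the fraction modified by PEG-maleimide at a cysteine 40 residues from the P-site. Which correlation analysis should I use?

Change the score before fitting anything. At 40, SecM labelling reflects a plateau particular to each variant, and extended chains can label about half as well as compact ones. Your correlation could come out with the wrong sign.

I would substitute the distance at which labelling drops, although the two scores haven't been formally tested against each other. For each variant, put single cysteines at 45, 40, 35, 30, 25 and 20. If any variant cannot arrest, use mRNAs truncated at the arrest site, without stop codons, for all labelling samples. Expose isolated complexes to 1 mM of 5 kDa PEG-maleimide for two hours on ice, followed by 100 mM DTT for ten minutes. Measure shifted fractions with compact, extended and cysteine-free controls.

Define each plateau using triplicates at 45 and 40, extending outward if they are still rising. Record the interval where labelling falls sharply and stays down, taking half that plateau as a provisional threshold. Greater distance means greater compaction. Then correlate those intervals with lifetime using a rank statistic that allows ties, such as Kendall's tau-b.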